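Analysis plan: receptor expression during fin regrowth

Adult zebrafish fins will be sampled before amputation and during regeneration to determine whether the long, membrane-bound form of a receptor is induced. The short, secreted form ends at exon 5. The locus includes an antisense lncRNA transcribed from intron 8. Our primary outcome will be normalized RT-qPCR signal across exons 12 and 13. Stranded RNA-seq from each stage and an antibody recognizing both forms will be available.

Acceptance of the primary assay will depend on the transcript structure around intron 8. After confirming the promoter's position with accessibility, H3K4me3 and H3K27ac data, we will examine receptor-strand junctions at every stage. An unannotated exon joined to exon 9 or later, with no incoming splice, will be taken as evidence of an internal start.

The precedent is mouse cardiac Trdn, where a sense RNA arises beside an antisense promoter and acquires the long isoform's last exons. It is not known whether fish genes do likewise. Such an RNA would yield our exact exon 12–13 product, so its induction could be mistaken for induction of the receptor.

Should it appear, we will blot for the membrane-bound protein and pilot primers in exons 8 and 9, which flank the promoter. That pair must distinguish material containing the long protein from material containing the internal RNA without it.

Exons 12–13 will remain the outcome if adequate coverage shows no internal start. If one appears, we will report long-form induction only from the flanking pair, after validation.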